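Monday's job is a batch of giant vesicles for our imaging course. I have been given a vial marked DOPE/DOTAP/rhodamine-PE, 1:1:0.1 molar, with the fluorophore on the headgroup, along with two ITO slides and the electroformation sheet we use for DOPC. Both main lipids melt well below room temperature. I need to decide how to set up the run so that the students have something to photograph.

A rushed setup would treat fluid chains as sufficient and leave the students with essentially no usable vesicles. I have to count the rhodamine lipid too. At nearly 5 mol%, it encourages nonlamellar links between bilayers at room temperature and above, which probably stop the film from swelling. Plasma cleaning and a stronger field will not overcome that by themselves. I will use both, but run the three-hour swelling near 3 °C, where the whole blend should be lamellar, and confirm that with a probe on the chamber. The class can then image at room temperature.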